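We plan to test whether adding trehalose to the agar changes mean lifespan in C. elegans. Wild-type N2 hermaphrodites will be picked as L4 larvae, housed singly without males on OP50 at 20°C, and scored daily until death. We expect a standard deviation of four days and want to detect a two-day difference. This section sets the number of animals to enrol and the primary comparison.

These animals are self-fertile and will never meet a male, which settles how many spares we need. Heavy losses arise under other reproductive conditions. Unmated spermless fog-2 females lose over half their number to vulval rupture, and a brief mating costs females or hermaphrodites about half through internal hatching. A study of those females would budget for only 40–45% dying of old age and, because results differ between labs, check that figure in a small pilot followed until death. Among unmated wild-type hermaphrodites, about nine in ten die of old age, so ordinary sizing applies here.

For 80% power at two-sided 5% significance, each group requires about 16 × (standard deviation / difference)² deaths, which is 16 × (4/2)² = 64. Dividing by 0.9 and rounding up gives 72 animals.

Exclusions will be defined before scoring begins, and the day and cause of each loss will be tabulated by group. We will enrol 72 hermaphrodites on trehalose and 72 on control plates, and compare their mean lifespans as usual.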